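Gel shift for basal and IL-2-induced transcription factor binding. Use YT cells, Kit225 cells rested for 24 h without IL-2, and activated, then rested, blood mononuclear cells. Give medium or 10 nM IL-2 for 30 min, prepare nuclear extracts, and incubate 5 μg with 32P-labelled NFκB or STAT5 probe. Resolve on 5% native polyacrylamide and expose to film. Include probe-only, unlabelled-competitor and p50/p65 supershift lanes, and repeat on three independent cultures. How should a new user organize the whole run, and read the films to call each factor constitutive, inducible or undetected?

The film records labelled DNA slowed by any bound protein, so a band needs identifying before you name it. Nonspecific binders should resist unlabelled competitor, and your p50/p65 supershifts identify NFκB. A STAT5 probe can also bind other STATs, but STAT5 is the dominant IL-2 response in these cells, so wholesale misassignment is unlikely. A STAT5 antibody lane would confirm it.

A failed extract looks just like an absent factor. An IL-2-induced STAT5 band validates the stimulated extract, and an Oct-1 probe can validate blank ones. Conversely, incomplete resting could leave basal binding. A day without IL-2 is normally ample for STAT5 to subside, although NFκB left from blood cell activation may fade more slowly.

Time the cultures so that all are ready together, then split each into medium and IL-2 for 30 minutes. Chill, extract nuclei with protease and phosphatase inhibitors, measure protein and freeze aliquots. Incubate 5 μg with poly(dI-dC), adding roughly 100-fold excess competitor or antibody before the labelled probe where required. Run each pair side by side with its controls, using a separate gel for each probe. Dry the gels, take short and long exposures, and repeat for all three cultures.

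The design should work as planned. Count only bands that are absent from the probe-only lane and removed by competitor, with NFκB bands also shifted or depleted by antibody. Call a factor constitutive if it is present with medium and similar after IL-2, inducible if it appears or reproducibly strengthens, and undetected if a sound extract shows neither on long exposure while the probe works elsewhere. Record basal binding that increases as constitutive with further induction. I expect inducible STAT5 in all three cell types and largely IL-2-independent NFκB in the two lines, with basal NFκB in the blood cells depending on their rest.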